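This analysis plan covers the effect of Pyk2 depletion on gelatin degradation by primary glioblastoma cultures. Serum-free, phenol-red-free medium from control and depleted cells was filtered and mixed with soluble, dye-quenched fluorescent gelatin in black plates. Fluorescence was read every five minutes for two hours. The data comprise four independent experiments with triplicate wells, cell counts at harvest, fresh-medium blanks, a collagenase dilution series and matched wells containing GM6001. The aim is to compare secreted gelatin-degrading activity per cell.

A quick comparison of final fluorescence would confuse activity per cell with differences in background and cell number. The analysis will therefore use the customary blank-corrected initial rates, normalized to cell count.

Pyk2 depletion raises a further concern when cells grow on gelatin-coated glass. They can fold and tear the layer, leaving dark gaps that must be scored apart from digestion before thresholding. Here the substrate is dissolved and meets only filtered medium. There is no layer to tear and there are no cells to pull on it, so rising fluorescence will be read as cleavage in the usual way.

1. Fluorescence will be plotted against time for every well, and one early, linear interval will be selected for all samples on a plate.
2. A slope will be fitted over that interval, and the triplicates will be averaged.
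3. The slope of the fresh-medium blank will be subtracted.
4. Corrected slopes will be checked against the linear range of the collagenase series. Samples above that range will be diluted and rerun, and those below it will be reported as below the quantification limit.
5. Activity per cell will be calculated as corrected slope × (total medium volume / volume of undiluted medium assayed) / cells at harvest.
6. The same calculation will be made for the GM6001 wells. Subtracting this value from the total will give the activity sensitive to metalloprotease inhibition.
7. A depleted-to-control ratio will be calculated for each experiment. The four ratios will be shown individually, with their geometric mean and a confidence interval calculated on the log scale.

A ratio reliably below one will be interpreted as reduced net gelatin-degrading activity in the medium. The conclusion will be limited to secreted activity, since enzymes that remain on the cell surface were not sampled.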